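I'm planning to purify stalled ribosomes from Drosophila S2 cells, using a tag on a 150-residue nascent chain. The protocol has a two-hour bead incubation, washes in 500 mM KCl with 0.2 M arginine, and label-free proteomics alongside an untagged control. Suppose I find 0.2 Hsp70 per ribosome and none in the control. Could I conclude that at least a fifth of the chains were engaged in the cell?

Most people would first ask whether Hsp70 sticks to the beads, but your empty control would answer that.

What concerns me is the jump from travelling with a particle to binding one piece of it. Extracting everything together erases location, and the favoured piece inherits its neighbours' contents. Surveys of ants risk this when they use whole-body extracts, whose gut bacteria could be recorded as living on the outside.

Your tag brings down the ribosome as well as the chain. Hsp70 on either would pass your control, so your supposed minimum could exceed the amount really on the chains.

Saying "at least" also assumes that washing only subtracts. With human ribosomes, this buffer can take off most of the 40S, and about 0.2 Hsp70 per particle appears to sit on eL24, probably made available by that loss. The evidence is limited, and in flies it is only a reason to check.

Start by seeing whether your small-subunit proteins are depleted relative to the large. Next, run chain lengths covering unfolded and folded states. Finally, map Hsp70 crosslinks against all ribosomal proteins as well as the chain, checking that the chain can be seen linking elsewhere. Direct chain contacts and changing occupancy would support engagement. With only ribosomal contacts and a flat profile, call it probable background and drop the lower bound.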